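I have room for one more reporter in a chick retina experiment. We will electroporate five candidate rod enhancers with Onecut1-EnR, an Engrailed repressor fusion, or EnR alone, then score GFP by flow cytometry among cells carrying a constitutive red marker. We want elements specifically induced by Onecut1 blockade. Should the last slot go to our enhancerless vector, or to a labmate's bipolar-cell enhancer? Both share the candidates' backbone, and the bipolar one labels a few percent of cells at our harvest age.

Uneven electroporation is the usual worry, but scoring only red cells largely takes care of it.

What concerns me is that you will infer a selective response from a treatment that alters the state of the cell. Such treatments can move many readouts at once, and a control that is essentially switched off cannot reliably reveal this, because it has almost no activity to be multiplied.

Here, Onecut1-EnR can lift even unrelated enhancers about two- to fourfold over EnR alone, possibly through nonspecific activation or increased differentiation. The enhancerless vector can stay dark throughout. You would see a clean blank beside a significant threefold rise, and might credit a candidate with specificity that it lacks.

Give the slot to the bipolar enhancer, provided that Onecut1 does not specifically control it or its cell type. Run it with both effectors, like every candidate, using about four retinas per condition in each of two independent experiments. For each reporter, divide the mean percentage of GFP-positive cells with the fusion by that with EnR alone. Then divide each candidate's fold change by the bipolar enhancer's. Call a candidate specifically induced only if it rises significantly and that ratio clearly exceeds 1 both times. If it merely keeps pace with the bipolar enhancer, report it as indistinguishable from background.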